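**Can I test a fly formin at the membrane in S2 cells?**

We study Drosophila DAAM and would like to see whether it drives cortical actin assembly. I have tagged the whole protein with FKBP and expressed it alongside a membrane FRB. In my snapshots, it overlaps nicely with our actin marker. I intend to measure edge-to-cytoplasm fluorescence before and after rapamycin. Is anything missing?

**Top answer**

Membrane signal rises only if the protein can diffuse there, and your overlap suggests that actin may be tethering it. If rapamycin recruits free FKBP but leaves DAAM behind, dissolve the tether using 500 nM latrunculin A alongside 1 µM rapamycin. After roughly 15–20 minutes, when actin forms foci and DAAM lines the edge, rinse away the latrunculin with culture-temperature medium containing 1 µM rapamycin. Record regrowth without delay, as it begins within minutes. These conditions come from DAAM1 alone, so use those visual signs to retune them for fly cells.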